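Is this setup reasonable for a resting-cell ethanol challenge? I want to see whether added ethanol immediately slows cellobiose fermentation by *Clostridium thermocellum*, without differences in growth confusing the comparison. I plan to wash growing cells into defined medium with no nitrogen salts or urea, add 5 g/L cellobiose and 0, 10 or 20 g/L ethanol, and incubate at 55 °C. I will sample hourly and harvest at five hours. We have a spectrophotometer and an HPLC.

Most people would begin by leaving out the nitrogen source, and for your experiment that is a sound choice.

It becomes a poor choice in incubations longer than a day. Without urea, *C. thermocellum* slows at around 24 hours and can leave about half its cellobiose untouched, perhaps because ammonium activates enzymes that make pyruvate. Long assays therefore call for keeping urea and limiting sulfur. You harvest at five hours, far ahead of that point, so carry on as planned.

1. Prepare and deoxygenate the urea-free medium, leaving sulfate, cysteine, phosphate and vitamins at their normal concentrations.
2. Wash growing cells anaerobically so that little nitrogen carries over. Divide one suspension among replicate bottles to give every treatment the same starting biomass.
3. Include a complete-medium bottle to show that the cells can grow, and a urea-free bottle without cellobiose to reveal products from stored glycogen.
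4. Warm the bottles to 55 °C, add the appropriate ethanol and sugar, and take the first sample at once.
5. Each hour, measure OD600, cellobiose, glucose, acetate, lactate and ethanol. Use only intervals in which the OD is no longer rising.
6. Calculate fermented cellobiose as moles consumed minus half the moles of glucose released. This matters for your comparison because added ethanol increases glucose release, so cellobiose disappearance alone could hide some inhibition.
7. Divide fermented cellobiose per liter by biomass concentration and elapsed time to get the specific rate. For yields, divide product formed by fermented cellobiose. Subtract the starting ethanol, bearing in mind that a small increase is hard to measure against a large addition.
8. Compare treatments over matching intervals, since rates decline with time at this temperature even without added ethanol.

Describe the outcome as the short-term response of nitrogen-deprived cells.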